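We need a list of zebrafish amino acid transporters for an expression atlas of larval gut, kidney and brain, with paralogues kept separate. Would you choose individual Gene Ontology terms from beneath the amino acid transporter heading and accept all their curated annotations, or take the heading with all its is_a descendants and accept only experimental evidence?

Taking a heading whole means trusting every link beneath it. Strong evidence that an item belongs to a subgroup can't show that the subgroup was filed correctly.

GO's links are shared across species, and the 2025-03-16 release wrongly puts glutamate-gated ion channels (GO:0004970), which conduct inorganic ions, under amino acid transporters (GO:0015171). Any zebrafish receptor experimentally annotated there would pass your filter and exaggerate transporter expression in the brain. How many would do so needs checking.

Choose the terms, and do it systematically. List all descendants in your release, and read those that contribute fish proteins. Keep a term only if its definition has an amino acid crossing the membrane, and drop the entire GO:0004970 branch. Then retrieve direct annotations to the allowed terms, and confirm that known carriers remain and receptors don't.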